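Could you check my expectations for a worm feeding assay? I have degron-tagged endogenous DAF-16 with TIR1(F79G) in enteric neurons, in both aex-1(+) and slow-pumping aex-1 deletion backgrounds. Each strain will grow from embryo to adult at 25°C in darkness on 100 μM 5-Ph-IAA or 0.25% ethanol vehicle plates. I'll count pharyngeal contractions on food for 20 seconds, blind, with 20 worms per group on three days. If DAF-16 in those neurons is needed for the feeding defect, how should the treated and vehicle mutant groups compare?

I'm counting pharyngeal contractions, which respond to food, neural input and general condition, so faster pumping need not come from losing DAF-16. Could 5-Ph-IAA raise the rate by itself? The dose is well above what TIR1(F79G) needs, but the compound is generally well tolerated, and I see no particular reason for it to stimulate pumping enough to reverse a mutant defect. General stimulation should also appear in the treated aex-1(+) worms. Their rate is near its ceiling, so that check is imperfect, but a large effect confined to mutants remains unlikely. Treating aex-1 mutants lacking TIR1 would formally exclude it.

I also wonder whether DAF-16 could be degraded without ligand, rescuing the vehicle group and hiding the difference. The F79G variant has very little basal activity, and slow pumping in vehicle-treated mutants would confirm that there is still a defect to rescue.

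If DAF-16 in those neurons were irrelevant, I would expect both mutant groups to stay equally slow. If it is needed, the treated mutants should pump faster than the vehicle mutants, approaching the aex-1(+) rate, while the aex-1(+) groups change little. A partial rescue would suggest incomplete depletion or contributions from other tissues or pathways.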